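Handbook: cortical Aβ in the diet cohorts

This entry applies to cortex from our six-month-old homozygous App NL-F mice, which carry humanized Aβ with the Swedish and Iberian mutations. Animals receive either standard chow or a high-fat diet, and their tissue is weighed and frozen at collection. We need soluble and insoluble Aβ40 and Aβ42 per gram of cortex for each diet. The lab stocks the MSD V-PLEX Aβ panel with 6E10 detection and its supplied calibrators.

Use the stocked 6E10 panel and read concentrations from the supplied calibrators. Antibody choice needs more work when a substitution falls inside a detection epitope, as Arctic does for 4G8. Kits must then be compared on real extracts, because the map cannot predict which will be more sensitive, and absolute values become uncertain. In NL-F mice, the Swedish changes lie just before Aβ and the Iberian change lies beyond the end of Aβ42. The measured peptides are ordinary human Aβ, just like the calibrators.

1. Homogenize the cortex in cold Tris-buffered saline with protease inhibitors. Record the volume, since you will need it to calculate amounts per gram.
2. Centrifuge for an hour at 100,000 g and save the supernatant. This separates soluble peptide from sedimentable material.
3. Treat the pellet with 5 M guanidine for three hours, because aggregates must be dissociated for antibodies to reach the peptide.
4. Titrate a pool of each fraction, starting with neat supernatant and a 1:20 dilution of pellet extract. These animals have little deposited amyloid, so excessive dilution can lose the signal.
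5. Give the standards the same guanidine concentration as the samples, which is 250 mM at 1:20. Residual denaturant can suppress binding.
6. Check dilution linearity and spike recovery for each analyte, since brain components can interfere with any immunoassay.
7. Run animals in duplicate with both diets on every plate, so that plate variation cannot mimic a diet effect.
8. Multiply each concentration by its dilution factor and extract volume, then divide by tissue mass. This makes pieces of different sizes comparable.

Report the amounts per gram, and give Aβ42/Aβ40 wherever both peptides are quantifiable. Expect a high ratio, because the Iberian mutation shifts cleavage toward Aβ42. These cohorts need neither a second kit nor custom standards.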